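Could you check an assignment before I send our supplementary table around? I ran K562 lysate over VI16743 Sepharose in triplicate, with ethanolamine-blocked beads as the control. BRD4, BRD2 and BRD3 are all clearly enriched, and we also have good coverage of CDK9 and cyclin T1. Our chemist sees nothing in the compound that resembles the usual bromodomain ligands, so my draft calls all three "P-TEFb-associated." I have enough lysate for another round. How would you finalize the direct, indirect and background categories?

Sending the table as drafted would probably file three direct targets under kinase partners. VI16743 belongs to a chemically varied group of kinase ligands that enrich BRD2, BRD3 and BRD4 together. Your chemist's observation doesn't exclude pocket binding, and CDK9 would be on such promiscuous beads in any case. Here is what I would do.

1. Cite the ligand's record, while making clear that it consists of enrichment only. Direct binding has support from competition and mutagenesis for LY294002, but you need to test it for your compound.

2. Give the most weight to BRD2 and BRD3. Both are missing the C-terminal motif with which BRD4 engages P-TEFb, so their enrichment favors capture through bromodomains.

3. Stay with your blocked beads for the background category. Please don't substitute a kinase-inactive analogue, which could retain the very proteins in question.

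4. Change the three entries now to "putative direct binder, probably through its bromodomains; indirect capture not excluded."

5. Spend the remaining lysate on independent dose ranges of free VI16743, JQ1 and a selective CDK9 inhibitor, each with a vehicle control. Loss with VI16743 would be expected for targets and their partners alike. Loss with JQ1, together with persistence at doses that strip CDK9, supports a direct assignment. Parallel loss of a BRD protein and CDK9 with the selective inhibitor supports your original label for that protein.

6. Save the unbound fraction from the vehicle tube and pull it down again on new beads. This lets you allow for depletion, using apparent Kd = EC50 × (second pulldown intensity / first pulldown intensity), with each protein's EC50 taken from the VI16743 series.

7. To establish the site, compare wild-type BRD4 with Y97A and Y390A, which disrupt the first and second pockets respectively. Don't dismiss weak competition on a matrix that binds both domains, because the unblocked domain can keep the protein attached.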